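A protein purifier would assume that 50 mM salt is gentle enough for a complex held by opposite charges. From my reading, it can be tenfold too much. Salt screens the attraction, gel filtration separates the partners, and real binding goes unseen.

Cytometrists put similar trust in Accutase for lifting macrophages off plastic. Used warm and long, it lowers the surface marker CD11b, probably by proteolysis. What strikes me in both is that a supposedly mild step erases something, and the sample gets the blame.

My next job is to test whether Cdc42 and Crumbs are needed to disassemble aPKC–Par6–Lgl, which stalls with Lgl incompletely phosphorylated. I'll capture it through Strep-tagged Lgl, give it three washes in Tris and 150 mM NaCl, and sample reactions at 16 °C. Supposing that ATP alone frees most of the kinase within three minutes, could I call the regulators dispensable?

My own supposedly mild step is the washing, and it could remove a weak binder while leaving the strong ones to reassure me. The counterpart of the separated partner or clipped marker would be ADP, left over from the last phosphate transfer. Its dissociation is thought to be the slow, regulated event in this complex. Fast release would therefore probably mean that my washes had done the regulators' job, and I couldn't dismiss them.

Those other cases need the damage prevented, whereas I can reverse mine. I'll preincubate half the beads in 10 µM ADP with 10 mM MgCl₂, increasing the time until ATP-only release bottoms out. Then, with no rinse, I'll add 100 µM ATP with or without regulators. If release now needs both, I'll report that the regulators promote ATP-dependent disassembly of the ADP-loaded complex.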